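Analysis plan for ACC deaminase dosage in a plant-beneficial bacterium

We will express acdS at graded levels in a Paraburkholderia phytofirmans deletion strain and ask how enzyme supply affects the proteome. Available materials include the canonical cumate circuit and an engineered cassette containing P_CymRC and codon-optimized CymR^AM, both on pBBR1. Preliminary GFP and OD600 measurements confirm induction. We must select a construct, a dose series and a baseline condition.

Reporter output combines induced expression with whatever escapes repression. On pBBR1, the evolved substitutions S110G and A171V increase that escape and restrict the graded range, so the unmodified engineered cassette could supply enzyme to our baseline.

Our primary candidate will therefore retain P_CymRC and the optimized repressor gene, with Ser110 and Ala171 restored. We expect less leak than from either parent, but that ranking needs confirmation in this host, as does cumate stability.

All three circuits will receive solvent alone or 3 to 200 µM cumate, with higher doses if unsaturated. Expression will be blank-corrected fluorescence divided by blank-corrected OD600. Selection will favor low basal output and a broad graded range, provided the maximum is adequate. Unexpected rankings will prompt reciprocal residue swaps.

We will assess uninduced AcdS by western blot, then by product formation relative to the enzyme-free strain. Consequential activity will trigger single-copy integration and reassessment.

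Proteomics will include the empty circuit and circuit-free backbone, each with and without cumate, because CymR alone can alter protein abundance.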